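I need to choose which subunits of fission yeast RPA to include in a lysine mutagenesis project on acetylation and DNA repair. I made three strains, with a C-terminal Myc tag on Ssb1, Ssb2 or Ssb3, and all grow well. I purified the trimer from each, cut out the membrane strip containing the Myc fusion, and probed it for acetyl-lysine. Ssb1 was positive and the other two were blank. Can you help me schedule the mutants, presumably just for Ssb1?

A project confined to Ssb1 could discard two subunits that are normally acetylated. You examined each protein only while it carried a tag, and a terminal tag can suppress acetylation without harming growth. This is known from the septin Shs1 and may not apply to RPA, but your existing strains let you find out.

First, redo the shortlist by reading each subunit in its untagged form. Examine Ssb2 and Ssb3 in a native Ssb1-Myc pulldown, and examine Ssb1 using whichever other bait recovers it well and runs clear of it. Keep the membranes whole, silver-stain part of each eluate, and verify the bands by mass spectrometry. Use two different acetyl-lysine antibodies if you can.

Next, calculate acetyl signal divided by the amount of that subunit, for both its tagged and untagged forms. Any subunit that is positive when untagged belongs in the project.

Only then map sites and build mutants. Leave each mutant untagged, recover it through a partner, and blot it before starting repair assays, since the mapped lysines may not account for the Western signal.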